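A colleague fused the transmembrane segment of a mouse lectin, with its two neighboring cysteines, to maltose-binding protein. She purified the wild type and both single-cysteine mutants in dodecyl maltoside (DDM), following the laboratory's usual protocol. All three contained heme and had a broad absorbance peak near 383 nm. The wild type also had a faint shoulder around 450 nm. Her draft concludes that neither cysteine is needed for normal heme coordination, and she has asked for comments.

Matching spectra like these can arise when detergent has already done what the mutation was meant to do. If DDM displaces one of two cysteine ligands while heme stays bound, the wild type looks like a single-cysteine mutant. The shoulder may be what remains of a two-thiolate site. Her conclusion should therefore wait for a comparison of detergents.

She should divide one batch of wild-type membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl. One half receives 1% Triton X-100 and the other 2% DDM. The Triton must be fresh and kept cold and dark, since peroxides alter heme spectra. After an hour at 4°C, she should centrifuge at 40,000 × g for 30 minutes. The supernatants go onto amylose columns, equilibrated and washed with 0.1% Triton or 0.2% DDM respectively, and are eluted by adding 10 mM maltose. Each spectrum needs its own elution buffer as the blank. Triton absorbs at 280 nm, so protein must be assayed separately.

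Band shape is the deciding observation. Peaks near 370 and 450 nm suggest two thiolates, whereas a lone peak at 370–385 nm suggests one thiolate or free hemin. If the detergents disagree, she should repurify all three proteins together in the one that preserves the six-coordinate pattern, look for shape changes in the mutants, and report both conditions.

She should then check that heme coelutes with protein on gel filtration, add imidazole to an aliquot to look for the 360 and 421 nm bands that support a remaining cysteine, and confirm thiolate ligation by electron paramagnetic resonance.

Evidence for this detergent effect is limited, and her protein may behave identically in both. Whatever she finds, it will not establish coordination in native membranes or show whether two ligands come from one subunit.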